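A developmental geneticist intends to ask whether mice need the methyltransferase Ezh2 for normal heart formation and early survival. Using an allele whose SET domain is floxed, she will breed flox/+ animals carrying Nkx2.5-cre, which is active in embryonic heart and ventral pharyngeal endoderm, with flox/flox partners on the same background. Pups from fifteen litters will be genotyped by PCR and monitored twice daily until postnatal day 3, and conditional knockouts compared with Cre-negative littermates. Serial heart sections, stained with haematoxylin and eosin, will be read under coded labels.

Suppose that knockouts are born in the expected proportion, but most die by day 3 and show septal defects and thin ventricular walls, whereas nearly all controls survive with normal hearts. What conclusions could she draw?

Her knockouts differ from the Cre-negative controls in carrying the driver as well as lacking functional Ezh2, so it is worth asking whether the driver could do this alone. Cre can be toxic to heart cells, and knock-in versions of Nkx2.5-cre also remove one copy of Nkx2.5, which can cause mild, mostly atrial, septal abnormalities. To explain this result, though, the driver would have to kill most carriers within three days and thin their ventricular walls. Carriers are routinely maintained as viable, fertile animals, and her own breeders are among them, so an effect that large is very unlikely. About a quarter of her pups will also be Cre-positive flox/+, giving her a direct check from animals she is already genotyping and monitoring.

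The other consideration is where the deletion occurs. Because the driver also acts in pharyngeal endoderm, altered signalling from that tissue could contribute to the malformations, and pharyngeal defects could impair feeding or breathing. That would matter for a claim that Ezh2 acts solely within heart muscle, or that the heart defects are the proven cause of death. Her question is whether mice need Ezh2 for heart formation and survival, and either route gives the same answer.

She can therefore conclude that Ezh2, with its SET domain intact, is required in the Nkx2.5-cre lineage for normal septation, ventricular wall growth and early postnatal survival. Knockouts being born at the expected one in four indicates that this deletion causes no substantial prenatal loss, although the malformations arise during development. The heart defects are the likeliest cause of death, but the experiment does not establish that link, identify the responsible cell type or show which target genes are involved.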